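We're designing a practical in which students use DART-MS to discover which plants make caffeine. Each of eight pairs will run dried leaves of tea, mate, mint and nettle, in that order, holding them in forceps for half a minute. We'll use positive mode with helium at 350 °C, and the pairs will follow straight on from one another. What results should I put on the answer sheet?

Botany predicts a peak near m/z 195.088 for tea and mate only. However, your class will be placing one crisp, unprotected specimen after another in a current of hot gas. A current like that transports whatever snaps off, and material stranded downstream can go on being detected during someone else's turn.

Your two caffeine-rich plants come first, so their debris could give mint and nettle a caffeine peak too, perhaps more often as the session goes on. I can't say how large it would be, but students might decide that all four plants make caffeine.

Dried leaves needn't be powdered to foul an inlet, as they can burn and crumble right in the forceps. Have gloved students fold a 7 cm filter paper in half and in half again, and tuck 10 mg of leaf into the point, using a new paper each time. Clamp it closed with the point on the gas axis, against a height stop, and run it for 30 seconds. Caffeine gets through the pores while the leaf stays put. Have each pair confirm a clean empty cone after the mate, and write "tea and mate positive, mint and nettle not detected" on your sheet.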